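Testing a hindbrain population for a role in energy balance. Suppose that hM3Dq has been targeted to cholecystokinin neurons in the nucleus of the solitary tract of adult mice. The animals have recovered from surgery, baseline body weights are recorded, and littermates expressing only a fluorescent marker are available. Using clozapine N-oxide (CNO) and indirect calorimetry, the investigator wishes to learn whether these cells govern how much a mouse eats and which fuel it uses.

Most investigators would inject 1 mg/kg and compare daily intake and respiratory exchange ratio (RER) with controls. Yet activation this strong can tip a mouse into a torpor-like condition. It cools, spends less energy, barely eats and depends on fat, imitating or exaggerating the effects being sought. Marker-only littermates offer no protection, because the condition is produced through the receptor. The remedy is to find a dose that changes feeding while temperature and expenditure stay normal.

1. Let the mice settle in the calorimeter for three days, then collect three days of baseline. Record the room temperature, as torpor comes more readily below thermoneutrality.
2. Test vehicle alongside 0.03, 0.1, 0.3 and 1 mg/kg. Include the bottom of this range, since about a thirtieth of the customary dose can be effective.
3. Take body temperature, for example with a thermal camera, before each injection and at 2 and 24 hours.
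4. From gas exchange in ml/h, obtain RER as VCO2/VO2, expenditure in kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000, and fat oxidation in mg/h as 1.67 × (VO2 − VCO2). Only the last estimates how much fat is burned.
5. Read hourly traces, because averaging over a day can erase a short fall in expenditure.
6. Adopt the lowest effective dose that spares both expenditure and temperature. This choice matters most. Describe higher doses separately, and if the effects are inseparable, say so.
7. At the chosen dose, remove food an hour before daytime injection and see whether RER drops beyond the vehicle plateau. This addresses reduced eating, although delayed stomach emptying remains possible. Assess conditioned taste avoidance before claiming satiety.

These doses derive from one neuronal population in male mice at 22 °C, so every preparation needs its own titration. Cooling with reduced expenditure points to torpor but does not prove it.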